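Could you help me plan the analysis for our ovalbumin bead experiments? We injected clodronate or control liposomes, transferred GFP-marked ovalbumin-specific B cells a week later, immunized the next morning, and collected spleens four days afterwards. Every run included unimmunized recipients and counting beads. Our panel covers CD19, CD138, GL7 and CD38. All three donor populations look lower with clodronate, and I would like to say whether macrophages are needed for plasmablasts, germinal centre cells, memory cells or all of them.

Most people would compare each population per spleen, but that mixes the response you care about with the size of the B cell compartment. Clodronate can leave that compartment badly depleted even on your schedule. If it were quartered, with donors following suit, a twofold defect would read as eightfold, and untouched populations would read as fourfold down. I would proceed as follows.

1. Draw a B cell gate wide enough to capture CD138-positive cells that have dimmed CD19. Use the counting beads to obtain total lymphocytes and B cells, and present these by treatment as your first result.

2. If B cells are down, base your conclusions on 100 × events in each GFP-positive subset ÷ all B cell events in that mouse. This is the change most likely to alter your answer. Substitute GFP-negative B cells as the denominator if donors contribute much of the total.

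3. Inspect your unimmunized animals before trusting those percentages. Your cells arrived after depletion and may have escaped whatever reduced the host cells. Keep the percentages if baseline donor frequencies agree between treatments. Return to counts if baseline donor numbers agree despite host loss, because percentages would then exaggerate the clodronate response. When neither agrees, divide each responding count by its treatment's mean unimmunized donor count.

4. Work out what percentage of all GFP-positive cells each subset represents. Losing cells evenly will not move these figures.

5. Log-transform the normalized values and test treatment with experimental run as a block. Show a dot for every mouse, next to the B cell totals and donor breakdown.

Claim a selective requirement only where both the normalized value and the donor share drop. Serum antibody can back up a plasmablast defect, although it also depends on pool size. This approach rests on little evidence, and experience elsewhere is mixed, so let steps 1 and 3 tell you whether it suits your immunogen.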